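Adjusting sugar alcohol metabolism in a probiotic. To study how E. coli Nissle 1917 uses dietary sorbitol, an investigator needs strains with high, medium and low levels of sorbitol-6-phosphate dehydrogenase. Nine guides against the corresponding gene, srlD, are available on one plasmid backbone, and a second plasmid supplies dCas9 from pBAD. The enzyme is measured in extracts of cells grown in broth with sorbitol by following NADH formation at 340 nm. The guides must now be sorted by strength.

The first screen should contain no arabinose. Sorbitol genes are under catabolite control, so switching on dCas9 with the conventional 0.2% may also switch down the target. Poor guides would then resemble good ones. Giving the control the same dose exposes this effect but leaves the measurements crowded near background. Meanwhile, the dCas9 made by an uninduced promoter may be ample: against gusA, it can cut activity to about one hundredth.

Begin with a few guides that bind the non-template strand within about 500 bases of the start codon. Grow these strains with sorbitol, and grow a no-guide strain with and without it. Measure initial rates per milligram of protein, and calculate knockdown as the sorbitol-induced control rate divided by the guide rate. If sorbitol raises the control substantially and the best guides bring activity near the uninduced level, assay all nine under those conditions.

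This pilot is essential, because the evidence comes from gusA and leakiness varies with strain, medium and plasmid arrangement. Should every guide prove weak, increase arabinose stepwise from very low concentrations. No dose is established as harmless, so verify control activity at each step.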